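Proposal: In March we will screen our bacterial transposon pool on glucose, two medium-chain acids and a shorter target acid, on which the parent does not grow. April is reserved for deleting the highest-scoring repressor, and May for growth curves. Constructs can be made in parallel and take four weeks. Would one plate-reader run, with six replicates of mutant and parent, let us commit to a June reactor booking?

Review: This timetable treats victory over nongrowing competitors as proof of good growth. Such victories can be huge yet feeble in absolute terms, and a contest among single mutants cannot evaluate pairs.

May's six replicates could simply confirm that the deletion barely grows, possibly because another repressor still restricts the pathway. Rebuilding would then cost you June. Only one documented pair supports this explanation, but covering it is cheap.

Use April for three in-frame strains: the top deletion, a partner deletion and the double. A modest hit may be required even when its single mutant shows nothing, so don't wait for those results. Select it from regulators with target fitness above 1 and t above 4, favouring strong medium-chain scores, no glucose benefit and an adjacent catabolic operon. In May, run all three and the parent in replicate on every acid, and confirm the reactor once one grows well.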